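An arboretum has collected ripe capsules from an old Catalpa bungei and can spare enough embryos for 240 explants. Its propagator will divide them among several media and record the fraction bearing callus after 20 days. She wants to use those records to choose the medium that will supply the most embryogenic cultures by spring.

Each callus she counts will be green, yellow or brown, so her total pools tissues with different futures. The conventional recipe, 2,4-D with little cytokinin, tends to produce brown callus from these embryos. That raises the count but dies on subculture. Green, compact callus can become embryogenic after two more transfers. It follows that yield by this route is N × g × y × e, where N is the number of explants.

The green fraction, g, is somewhat over half on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA) in darkness.

The fraction then turning yellow-green, y, is just under half on illuminated DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA.

The fraction finally becoming embryogenic, e, is around a sixth on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

Her 240 explants might therefore supply ten cultures, and she should rank starting media by g. These rates may not hold for her tree, so she should follow each batch through to embryos.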